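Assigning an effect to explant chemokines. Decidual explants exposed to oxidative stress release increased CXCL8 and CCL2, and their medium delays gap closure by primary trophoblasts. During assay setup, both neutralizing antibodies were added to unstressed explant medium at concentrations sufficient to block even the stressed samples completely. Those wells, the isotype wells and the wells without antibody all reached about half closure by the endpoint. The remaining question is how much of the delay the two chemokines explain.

The informative detail is that fully blocked control wells kept pace with their isotype partners. Since the gaps were still open, a difference in speed was not hidden by every well having finished closing.

Saturation becomes misleading when ordinary amounts of a chemokine support movement and larger amounts impair it. Antibody can then carry cells past recovery into deficiency, and a fine dose series is needed to find the rescue. Such dependence would have appeared as slower closure in the blocked control medium. These cells show none, so the conventional experiment is suitable.

Apply the established saturating concentrations, separately and together, to stressed and unstressed media. Include isotypes matched for total IgG and a serum positive control. Using percentage closure, calculate the fraction of the delay reversed as (stressed with antibody − stressed with isotype)/(unstressed with isotype − stressed with isotype), and repeat with independent explant preparations. A value near 1 indicates that the chemokines account for most of the delay, whereas a value near 0 directs attention to other mediators.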